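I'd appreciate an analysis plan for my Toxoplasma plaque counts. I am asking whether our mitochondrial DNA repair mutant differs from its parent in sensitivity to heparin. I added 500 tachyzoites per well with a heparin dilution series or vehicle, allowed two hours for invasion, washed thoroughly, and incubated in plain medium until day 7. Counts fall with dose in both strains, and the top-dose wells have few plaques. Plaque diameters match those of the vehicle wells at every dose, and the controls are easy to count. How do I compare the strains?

Divide each day-7 treated count by the vehicle count for the same strain. This removes differences in inoculum viability and baseline plating efficiency, which could otherwise look like differences in heparin sensitivity.

Sparse wells can mislead when a drug such as atovaquone stays on a mitochondrial repair mutant. Survivors may then grow too slowly to clear the monolayer in a week, and treated plates need about 12 days. Your heparin was removed after invasion, so the parasites spent the week in plain medium. Their normal plaque diameters confirm that they grew at the usual rate. You can use the plates you have.

1. Fix with methanol and stain with crystal violet, if you have not already done so. Use day 7 for every condition.
2. Code the plates so that the counter does not know the strain or dose. Count under a stereomicroscope with the same criteria throughout.
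3. Average the replicate wells within each experiment. Calculate relative plaque formation as 100 × mean treated plaques / mean vehicle plaques for each strain.
4. Plot that percentage against the logarithm of heparin concentration. Keep low counts and any zeros, since they are valid observations.
5. Fit a dose-response curve for each strain and estimate the concentration that halves plaque formation, provided your doses bracket it.
6. Complete at least three independent experiments, running both strains side by side with the same invasion period and washes.
7. Compare the logarithms of those concentrations, paired by experiment, and report the ratio between strains with a confidence interval.

Describe the result as inhibition of plaque formation by heparin present during invasion. Include the raw vehicle counts, the two-hour exposure and the fixation day. If you later need to separate reduced attachment from reduced entry, use a direct invasion assay that stains outside and inside parasites differently.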